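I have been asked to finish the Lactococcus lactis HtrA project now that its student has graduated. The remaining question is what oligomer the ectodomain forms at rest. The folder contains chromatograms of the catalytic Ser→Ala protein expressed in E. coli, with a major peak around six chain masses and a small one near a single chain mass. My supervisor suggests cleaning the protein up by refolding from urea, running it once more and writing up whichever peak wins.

What would refolding tell me? If the large peak vanished, bound host peptides would be a possible explanation, but so would slow reassembly. If it returned, I still could not say that the natural enzyme forms it. Either way I would be looking at the mutant, and this mutation can give mostly hexamer where the wild type is monomeric. Its effects may extend through the protein independently of any ligand. I know of that for only one HtrA, so I should measure rather than presume.

What the folder lacks is wild type. My first task is therefore back-mutating this very plasmid, so that the termini and tag stay identical. I will make fresh native preparations of both forms by nickel capture and sizing, and throw no peak away.

Will it eat itself? Perhaps, but related ectodomains survive purification with their serine in place. A gel of stored samples will tell me whether it remains full length. I also need to see it cleave β-casein, with both at 10 µM and 37°C.

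Then come paired runs on a calibrated column. Loads of 10, 50 and 200 µM should expose association as a shift toward earlier volumes, and buffers spanning pH 6 to 9 should expose acid sensitivity. For each peak I will divide the apparent mass by the mass from the sequence, allowing that flexibility can add a fifth or so to a monomer. Borderline cases go to the ultracentrifuge. I will also reinject the large and small fractions, since their old proportions may simply record how that batch was made.

The paper's answer will be whatever whole, active wild type does with no substrate present, even if that is neither trimer nor hexamer. Failing such a sample, I can only make a provisional claim. Refolding belongs afterward, alongside peptide mass spectrometry and substrate addition, as a way to investigate any mutant-associated assembly.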